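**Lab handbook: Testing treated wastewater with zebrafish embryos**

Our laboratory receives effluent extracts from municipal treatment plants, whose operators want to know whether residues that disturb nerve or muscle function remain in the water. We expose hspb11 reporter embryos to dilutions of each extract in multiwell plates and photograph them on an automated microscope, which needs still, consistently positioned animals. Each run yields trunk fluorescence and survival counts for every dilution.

1. **Keep tricaine out of the test wells until imaging.** Adding it at plating makes positioning easier, but the reporter appears to sense overworked muscle. Anesthesia abolishes its response to acetylcholinesterase inhibitors, for example, so contaminated water could pass as clean. Use narrow wells that still allow movement if you need to control position.
2. **Prepare four conditions with 20–30 embryos apiece.** These are extract, solvent blank, extract with 640 μM tricaine, and blank with tricaine. The first two supply the result, while the others show whether it depends on activity.
3. **Expose from 9 to 48 hours post-fertilization, and watch for twitching.** Extra movement in the unanesthetized wells supports hyperactivity as the source of any signal.
4. **Immobilize at the end and image every trunk from the same side.** Orientation affects brightness. Muscle and notochord may share one outline because they respond similarly.
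5. **Divide each extract mean by the mean of the blank with the same anesthetic history.** This keeps tricaine's own effects out of the comparison. Active samples may reach roughly threefold without tricaine, but should remain near one with it.
6. **Find the lowest concentration that crosses a preset threshold.** Use 1.5-fold if that exceeds the scatter among blanks, and compare this concentration with those that kill. Permit a bell-shaped fit, since the signal can fall at high doses.
7. **Score damage separately under polarized light.** Fluorescence and injury need not coincide. Use the embryos exposed without anesthetic, because prolonged tricaine itself lowers muscle birefringence.
8. **Word negative reports narrowly.** Substances that impair movement without overexciting muscle can escape detection.

The chemical evidence comes from individual compounds, and mixtures may behave differently. When you take on a new type of effluent, spike a portion with a known inducer to confirm that a response can be detected in it.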